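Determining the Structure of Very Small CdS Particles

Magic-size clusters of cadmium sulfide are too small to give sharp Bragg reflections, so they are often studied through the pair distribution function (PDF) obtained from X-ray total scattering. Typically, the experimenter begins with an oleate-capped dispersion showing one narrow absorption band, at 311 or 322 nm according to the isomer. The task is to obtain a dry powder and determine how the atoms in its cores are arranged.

The decisive choice comes before synthesis: prepare the cadmium precursor from phenylacetic acid. Oleate-capped clusters, however clean their initial spectrum, can partly become ordinary quantum dots while being purified. The PDF then describes particles larger and more ordered than the clusters. Phenylacetate-capped clusters tolerate isolation better, for reasons that remain unknown. The evidence is qualitative and varies between laboratories, so each preparation needs its own verification.

Stop heating before dots nucleate, and incubate until the band stops growing. Rehearse the workup on a small portion, recording absorption beforehand, after every wash and after drying. The band should hold its position and a width near 10 nm, with nothing new at longer wavelengths. Wash only enough to remove free ligand, remembering that alcohols can favor the 311 nm form.

Temperature is the other essential control. A powder can change to the 311 nm isomer at 15 °C and to the 322 nm isomer at 50 °C, so refrigeration cannot preserve both. Vacuum-dry quickly, store briefly and measure at temperatures shown to leave the band unchanged. Afterward, repeat the spectrum. Sharp PDF correlations beyond 10–20 Å suggest dots.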